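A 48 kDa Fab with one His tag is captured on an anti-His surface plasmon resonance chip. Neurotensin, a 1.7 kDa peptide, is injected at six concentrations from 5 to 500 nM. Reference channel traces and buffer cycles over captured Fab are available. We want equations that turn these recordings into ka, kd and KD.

Response follows mass, so after double referencing, R = B − L, where B is bound peptide and L is Fab loss beyond that in the blank. Global 1:1 fitting assumes L = 0. Yet antigen binding can apparently release singly His-tagged Fab, which buffer cycles cannot reproduce. Here, losing 1% cancels 0.01 × 48/1.7, over a quarter, of the maximum signal.

Growing L produces sagging association and negative tails. If these increase with concentration C, and reference binding is excluded, separate the phases. If neither appears, fit globally.

Before the downturn, approximate R by B. Integrating dB/dt = ka × C × (Rmax − B) − kd × B gives R = Req × (1 − exp(−kobs × t)), where kobs = ka × C + kd. Fit only that segment, and obtain ka from the slope of kobs against C.

After injection, C = 0. Restarting time and treating L as constant gives R = A × exp(−kd × t) + offset. Allow negative offsets, since forcing zero should inflate kd. Then KD = kd/ka.

The mechanism is unproven and constant L is approximate, so if shifting the windows moves the estimates, repeat with biotin capture.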